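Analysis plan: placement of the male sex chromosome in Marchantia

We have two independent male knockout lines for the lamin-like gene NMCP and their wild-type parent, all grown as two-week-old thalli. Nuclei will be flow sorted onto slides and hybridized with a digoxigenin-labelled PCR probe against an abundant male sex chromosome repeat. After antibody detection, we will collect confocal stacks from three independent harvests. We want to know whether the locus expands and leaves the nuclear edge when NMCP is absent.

All lines will start at 0.1% formaldehyde. Stronger fixation might seem safer for fragile nuclei, but a concentration that suits wild type can abolish the FISH signal in an NMCP knockout, even at a high-copy repeat. Light fixation can recover it. The mechanism is untested, and support for 0.1% is qualitative and limited to one repeat, so we will check it before the main harvests.

1. Prepare fixative using stock volume = final volume × target concentration / stock concentration. For 40 mL at 0.1%, use 250 µL of 16% stock.
2. Fix tissue from the parent and both knockouts at 0.1%, 0.3% and 1%, each for 30 minutes under vacuum at the same temperature. A pilot on the parent alone would miss a failure confined to the mutants.
3. Select intact nuclei in the DAPI channel, then record the fraction with signal. Include faint and diffuse signals, since a brightness filter could remove the most altered loci.
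4. Adopt one concentration that gives intact outlines and high, comparable detection in all three lines.
5. If a knockout is blank, probe its chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there establishes that the target is present and points to sample preparation, in which case we will try less formaldehyde.
6. Verify that the parental locus remains compact and peripheral. Because this cannot exclude damage peculiar to the knockouts, also compare nuclear size and shape before and after hybridization in every line.
7. Measure signal volume and distance to the DAPI boundary, comparing only identically fixed samples. Summarize by line and harvest, with the detection rate beside each estimate.

Any accompanying protein immunostaining will keep its own protocol, for which 1% formaldehyde is suitable. A change of locus, probe chemistry or species will require a new pilot.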